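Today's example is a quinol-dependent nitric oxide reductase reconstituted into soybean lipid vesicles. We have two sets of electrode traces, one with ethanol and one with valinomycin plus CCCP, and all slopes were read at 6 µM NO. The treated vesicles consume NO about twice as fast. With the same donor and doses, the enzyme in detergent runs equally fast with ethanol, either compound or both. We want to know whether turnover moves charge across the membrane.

When would this pair of ionophores mislead us? Valinomycin can directly inhibit a quinol-dependent NO reductase. The enzyme then loses speed to the inhibitor while gaining speed from the collapse of the gradient, and the two effects can cancel. In that event, we would need fresh vesicles and a harmless protonophore on its own.

But look at the enzyme in detergent. No gradient can form there, so a direct effect would show up as a changed rate, and the rate is unchanged. Our slopes also share one low NO concentration, so the comparison is fair.

We therefore use the traces we have. Divide the uncoupled rate by the coupled rate, and you get a respiratory control ratio of about 2, with no correction needed. Turnover builds a gradient that holds the enzyme back.

With the usual check that the donor system is not producing that gradient, a reproducible ratio of this size supports an electrogenic reaction. It does not tell us whether protons are pumped or which route they take.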